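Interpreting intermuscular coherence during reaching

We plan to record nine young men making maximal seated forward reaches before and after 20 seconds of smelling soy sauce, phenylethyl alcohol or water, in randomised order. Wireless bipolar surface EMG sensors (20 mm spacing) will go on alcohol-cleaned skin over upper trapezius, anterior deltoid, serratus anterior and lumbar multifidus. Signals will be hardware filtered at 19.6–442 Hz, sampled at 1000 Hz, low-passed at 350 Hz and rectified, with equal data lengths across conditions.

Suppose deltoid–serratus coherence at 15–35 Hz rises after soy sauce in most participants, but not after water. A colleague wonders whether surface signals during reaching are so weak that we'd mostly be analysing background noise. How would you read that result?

Anterior deltoid and serratus anterior both work substantially during a maximal forward reach. Their signals should be roughly tens to hundreds of microvolts, against a few microvolts of sensor noise. Independent noise also lowers coherence, so it would need to be large, and relatively smaller after soy sauce, to explain your rise.

If the conclusion proved wrong despite a flat water control, I would look for something shared by both electrodes that changed with the reach. Heartbeat is a candidate, because serratus lies on the chest wall and ECG extends into your band. However, it should be small in an active deltoid's bipolar recording, and would have to increase selectively after soy sauce. Crosstalk or movement artefact during a longer reach is another, but these sensors are well separated, have no trailing cables and filter out most movement energy. Neither explanation seems likely, and your recordings would reveal them as heartbeat spikes or broad, zero-lag coherence.

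I would read the result as a real increase in beta-band coupling between deltoid and serratus after soy sauce, consistent with greater shared neural drive. Background noise is a poor explanation. Coherence alone doesn't establish a cortical source, and the phenylethyl alcohol comparison will indicate whether the effect extends to another odor.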